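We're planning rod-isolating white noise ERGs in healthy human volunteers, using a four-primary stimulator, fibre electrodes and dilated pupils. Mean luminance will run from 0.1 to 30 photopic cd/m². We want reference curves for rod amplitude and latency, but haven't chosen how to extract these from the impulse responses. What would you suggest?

A curve assumes that you are following one component throughout. Over a wide operating range, different pathways can dominate, and if the sign changes, an upended peak passes for the expected trough. Your brighter backgrounds could thus contribute believable but false rod norms.

In mice expressing human L-opsin, rhodopsin responses at about 2.5 to 10 cd/m² can look like inverted cone responses of nearly full size. Reports from other labs are mixed, and for your volunteers this is only a suspicion to check.

Make classification your first step. Record rod-isolating and L-cone-isolating responses twice per level at matched chromaticity, with a steady background for noise. Cross-correlate against pigment excitation, because an LED's waveform may have the opposite sign. Then ask whether each rod trace resembles noise, the dimmest rod response or the negated cone response. Measure peaks for your curves only in the rod-shaped group, and display any inverted traces separately.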